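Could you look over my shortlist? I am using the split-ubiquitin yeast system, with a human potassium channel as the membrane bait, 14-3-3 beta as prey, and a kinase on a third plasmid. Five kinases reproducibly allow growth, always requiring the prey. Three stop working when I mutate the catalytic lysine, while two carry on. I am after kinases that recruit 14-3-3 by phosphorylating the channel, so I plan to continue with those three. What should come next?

Take all five forward, with the other two marked undetermined. A kinase that tethers channel to prey could reassemble split ubiquitin without catalysis, hiding any phosphorylation it also performs.

Express the channel in mammalian cells with each active kinase, its dead version or empty vector, at comparable levels. Immunoprecipitate the channel and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, measure channel captured on immobilized 14-3-3 relative to input. Pursue any kinase whose active form lifts both ratios above both controls, beyond replicate scatter, however its mutant behaved in yeast.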